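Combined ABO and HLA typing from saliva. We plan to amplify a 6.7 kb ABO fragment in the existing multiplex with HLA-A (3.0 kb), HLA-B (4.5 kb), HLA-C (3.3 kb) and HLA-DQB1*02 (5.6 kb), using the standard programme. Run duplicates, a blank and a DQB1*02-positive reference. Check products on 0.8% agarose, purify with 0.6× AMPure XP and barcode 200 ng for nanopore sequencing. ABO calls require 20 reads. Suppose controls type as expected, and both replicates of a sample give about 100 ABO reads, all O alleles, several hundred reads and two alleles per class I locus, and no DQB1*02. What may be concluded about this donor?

In a multiplex PCR, all targets share polymerase and nucleotides, and shorter products usually have the advantage because they are completed more reliably and survive better in partly fragmented saliva DNA. Read counts therefore reflect amplification efficiency as well as which alleles are present.

Could the added ABO fragment have crowded out an HLA product, particularly DQB1*02, which is scored by absence? For that to happen, ABO would have to dominate the reaction. It is the longest target, however, and yields about 100 reads against several hundred for each class I locus, all of which show both alleles. The reference also gives DQB1*02 in the same multiplex, so competition does not explain the negative. Recovery of 6.7 kb from this sample also shows that its DNA is intact enough to supply a 5.6 kb product.

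ABO coverage is about five times the calling threshold in both replicates. An A or B allele in a heterozygote should contribute roughly 50 reads, and would remain visible even with considerable imbalance.

The donor may be reported as genotype O/O, predicted blood group O, heterozygous at HLA-A, HLA-B and HLA-C with the alleles called, and negative for DQB1*02. The assay does not identify which other DQB1 alleles the donor carries.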